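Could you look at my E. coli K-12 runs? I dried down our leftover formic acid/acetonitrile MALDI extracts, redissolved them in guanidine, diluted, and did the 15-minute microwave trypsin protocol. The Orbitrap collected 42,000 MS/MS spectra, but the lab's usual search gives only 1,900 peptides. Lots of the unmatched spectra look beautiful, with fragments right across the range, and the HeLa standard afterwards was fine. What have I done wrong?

My best bet is incomplete digestion. Guanidine and residual acid both inhibit trypsin, and 15 minutes leaves little margin. Long, partly cut peptides can fragment beautifully, but many are never scored if your search allows only two missed cleavages.

Plot the neutral masses of all fragmented precursors, including unmatched ones, using M = z × (m/z − 1.0073). A large share above 3,000 Da supports this, as do high charges. Then search one file with five missed cleavages, allowing about 6,000 Da and raising length and charge limits to match. This could double your count or better, though the gain varies. Compare limits of two through five at 1% FDR, go higher if counts keep climbing, and use the smallest near the plateau for all runs. Check that new hits contain the extra uncleaved sites and score well above decoys.

If many spectra remain unmatched, keep those limits and run an open search in FragPipe against E. coli K-12 plus contaminants, then a separate semi-tryptic search:

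1. Formylation gives mass shifts at +28, +56 and +84 Da, especially after storage or warm drying in concentrated formic acid. Search again with variable formylation (27.995 Da) on S, T, K and protein N-termini, allowing three or four modifications per peptide. Quantification will be unreliable because the signal is split between forms.

2. Acid cleavage gives semi-tryptic peptides cut beside aspartate, particularly if the mixture was still acidic when microwaved. Allow cleavage after Asp to recover them.

3. A cysteine mismatch gives almost no cysteine-containing hits. If you skipped alkylation, remove fixed carbamidomethylation, though this would explain only a small part of the loss.

If nothing helps, de novo sequence a few dozen of the best unmatched spectra and BLAST the results to check for another organism. Also compare the fraction of spectra matched, since MALDI extracts favor small, abundant proteins and will give fewer unique peptides than whole lysate.

If digestion was incomplete, dilute any remaining material below 0.5 M guanidine, confirm pH 8, and digest overnight at 37 °C with 1:50 trypsin. For the next attempt, I'd heat a fresh pellet at 95 °C for 10 minutes in 6 M guanidine, 100 mM Tris pH 8.5, 10 mM TCEP and 40 mM chloroacetamide, then sonicate, dilute and digest as above. If you need the MALDI extracts themselves, keep them cold and process them immediately.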